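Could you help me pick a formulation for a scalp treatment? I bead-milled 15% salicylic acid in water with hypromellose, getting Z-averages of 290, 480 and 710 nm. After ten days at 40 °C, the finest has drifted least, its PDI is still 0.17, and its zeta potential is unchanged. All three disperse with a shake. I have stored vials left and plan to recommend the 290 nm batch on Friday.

Hold that recommendation until you have used a microscope. Light scattering reports the dominant nanoparticles, while a few large needles can go unsampled. Zeta potential and shaking only address clumping and caking. Your finest batch could be the worst, because smaller crystals are more soluble and warmth speeds their transfer onto larger ones.

Redisperse each vial and photograph a fixed number of undiluted fields at 200× and 500×, keeping the slides wet. Reject anything containing needles over 2 µm. Choose among the survivors, then repeat on new preparations, looking both before and after storage.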